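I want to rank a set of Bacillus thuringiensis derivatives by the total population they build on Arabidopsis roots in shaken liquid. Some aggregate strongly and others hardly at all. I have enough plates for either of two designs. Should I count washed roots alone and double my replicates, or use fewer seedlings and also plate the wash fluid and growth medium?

Most people would take the extra replicates, and that is my instinct too. But aggregating B. thuringiensis can leave most of its biofilm behind during lifting and washing. More roots would give me a tighter estimate that probably still underrates those strains. I need to know how much comes off.

I'll put an aggregator and a non-aggregator through the same gentle rinse in fresh medium, taking images before lifting and afterward. Clumps that drop during lifting will go into the rinse tube. I'll disperse and plate both root and rinse, looking under the microscope for leftover clumps or chains that would depress CFU.

The growth medium plates tell me how many free cells came along. Their concentration times the carried-over volume gets subtracted from the rinse total.

If the aggregator sheds a much larger fraction and including it changes the order, my first fix to try will be ranking on root plus corrected rinse. If both shed similarly and disperse fully, roots alone will do afterward. I'm choosing the second design.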